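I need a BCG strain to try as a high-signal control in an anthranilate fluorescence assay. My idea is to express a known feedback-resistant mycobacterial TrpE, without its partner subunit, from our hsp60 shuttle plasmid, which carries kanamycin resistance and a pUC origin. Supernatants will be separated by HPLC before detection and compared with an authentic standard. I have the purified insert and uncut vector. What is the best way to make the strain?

Background fluorescence from the medium is the obvious concern, and your chromatography deals with it. Think instead about where the plasmid will first be expressed. You have chosen this enzyme because it overproduces, and with a constitutive promoter it may do so in a temporary host as well. At many copies per cell, that can cost enough to keep correct transformants from growing.

Your pUC origin gives a high copy number in E. coli, and hsp60 is functional there. DH5α can accept ordinary trpE in this kind of vector yet yield no feedback-resistant clones, probably because the enzyme depletes chorismate or floods the cell with anthranilate. That explanation hasn't been tested directly, but don't expect omitting the partner or using rich plates to protect you. A rare survivor might carry an inactivated gene and give you a control with no extra signal.

Make electrocompetent BCG before you ligate, and transform them with the ligation itself. Cut the vector with two enzymes or dephosphorylate it, ligate, and exchange the DNA into water. Try 2.5 kV, 25 µF and 1,000 Ω with a 0.2 cm gap. Spread everything on 25 µg/mL kanamycin and allow three weeks. Screen with one primer in the vector and one in trpE, then amplify and sequence the promoter and complete insert straight from the positive BCG clones.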